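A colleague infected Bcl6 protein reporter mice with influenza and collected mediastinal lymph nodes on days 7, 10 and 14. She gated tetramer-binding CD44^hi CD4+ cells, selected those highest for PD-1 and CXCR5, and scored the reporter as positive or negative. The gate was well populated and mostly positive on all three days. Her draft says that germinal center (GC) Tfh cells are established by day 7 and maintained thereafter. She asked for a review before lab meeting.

Plots like these arise because Bcl6 goes up in two stages. Dendritic cell priming induces an intermediate amount, and further differentiation, which requires B cells, brings the highest amount. Cells reach the PD-1^hi CXCR5^hi gate by days 6–7, whereas GCs begin after day 7 and peak near day 14. The early occupants easily pass a positivity threshold, yet carry only about as much Bcl6 as intermediate PD-1+ CXCR5+ cells. Her scoring therefore probably dates GC-Tfh cells too early and conceals a large rise within the gate.

She should revise the analysis as follows.

1. Establish whether GCs exist on each day by counting GC B cells and imaging GL7+ IgD-negative areas.
2. Divide the antigen-specific cells into CXCR5-negative, intermediate and high gates, with identical boundaries throughout.
3. Replace percent positive with reporter mean fluorescence intensity (MFI). This is the most important change to her T cell analysis.
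4. Calculate (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). She should expect about 1 before GCs and well above 1 at their peak. Raw MFIs belong alongside it, since the denominator can move.
5. Use the name GC-Tfh only where Bcl6 clearly exceeds the intermediate level and GCs are present, and check that these cells track GC B cells in frequency.
6. Split the day 14 intermediate gate into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Bcl6 should rise from Tigit-negative to Tigit+ to GC-Tfh cells. On day 7, nearly all responders express Tigit, so it tells her little.

Results from other labs are mixed, so she should confirm the rise in her own files before rewriting. Even then, comparing populations will not show that individual early cells become the later GC-Tfh cells.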